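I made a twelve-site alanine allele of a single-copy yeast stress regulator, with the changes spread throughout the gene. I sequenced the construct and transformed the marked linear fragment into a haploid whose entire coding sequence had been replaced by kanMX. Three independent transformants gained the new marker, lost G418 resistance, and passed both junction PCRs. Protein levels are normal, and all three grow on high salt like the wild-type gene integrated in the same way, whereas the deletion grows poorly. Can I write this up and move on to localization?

A hasty review would wrongly dismiss these strains as likely partial revertants and send you off to rebuild them on a centromeric plasmid. That concern applies when a multisite allele enters a cell that still contains wild-type sequence, such as a heterozygous deletion diploid. There, recombination or repair can erase substitutions even though the marker lands correctly.

Your recipient was a haploid lacking the entire coding sequence of a single-copy gene. It had no wild-type template from which to restore the serines or threonines. The sequenced construct, marker exchange and correct junctions therefore support the usual reading, and agreement among independent transformants strengthens it.

Go ahead with the write-up, using your ordinary strain validation. Report growth for the three isolates beside the matched wild-type integrant and the deletion, which shows that the assay detects loss of function. State that phosphorylation at these twelve sites is unnecessary for growth under the salt conditions tested, while unmapped sites may still contribute. Then use the same strains for localization.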